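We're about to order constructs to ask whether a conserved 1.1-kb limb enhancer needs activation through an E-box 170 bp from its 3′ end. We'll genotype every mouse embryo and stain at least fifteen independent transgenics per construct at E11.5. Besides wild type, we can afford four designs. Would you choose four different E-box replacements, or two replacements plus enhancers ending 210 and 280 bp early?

With fifteen independent transgenics, an unlucky insertion is unlikely to fool you. The weakness of four replacements is that they ask the same question four times: what happens when one spot is wrong and everything around it remains? Among interdependent parts, a local fault can bring down functions that never relied on that spot's own contribution.

Around your E-box, the fault might be a misassembled complex, although that mechanism is unproven. Four blank sets of limbs would look conclusive even if the rest of the enhancer could drive expression unaided.

Order the mixed set. Independent substitutions can all abolish an activity that survives deletion of the same site with its surroundings. Replace the entire motif without changing spacing, and record pattern, intensity and the proportion of transgenics staining, separately for forelimbs and hindlimbs.

If both kinds of construct weaken expression, you have support for activation. If only the replacements do, budget for a second round in which 50–80 bp around the E-box is inverted, with and without a replacement. Staining from both would argue for disruption. An activator could still be real, especially if rescue fails, because the short enhancers may also lack a repressor. Before dismissing it, mutate flanking sites by themselves and with the E-box, watching for increased or restored staining.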